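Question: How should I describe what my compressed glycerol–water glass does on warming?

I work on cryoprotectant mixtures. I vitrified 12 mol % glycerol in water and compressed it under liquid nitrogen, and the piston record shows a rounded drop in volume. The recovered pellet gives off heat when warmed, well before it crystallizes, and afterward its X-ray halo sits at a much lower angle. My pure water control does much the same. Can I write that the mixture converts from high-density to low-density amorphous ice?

Best answer: Not yet. A solute-dominated glass can produce all three observations simply by becoming mobile and shedding its densification. You need to learn whether the dense and expanded states have distinct glass transitions, indicating polyamorphism, or share one, indicating relaxation. The temperatures and energies below apply to LiCl, so use them as starting points.

1. Make a series from pure water to a concentrated glycerol reference.

2. Pressure-anneal to expose the dense state's glass transition. For example, warm to 175 K at 1.9 GPa, decompress at 140 K to 0.15 GPa, and quench.

3. Scan at 30 K/min to just past the first exotherm, avoiding crystallization. Anneal near 128 K for 30 minutes, cool, and rescan.

4. Magnify and compare the scans, which is the step that matters most. A polyamorphic glass first shows its own transition near 120 K, then a spike and the exotherm. Its rescan shows a different transition, which in hyperquenched material is feeble and lies at 128–136 K. A relaxing glass shows a roughly tenfold larger step near 140 K in both scans, like the concentrated reference. Never judge by the rescan alone, because polyamorphic samples made by pressure-amorphizing frozen solutions can also give a large step there.

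5. Measure the onset Tg at heating rates q of 10–50 K/min and fit ln q = constant − E/(R·Tg), where R is the gas constant. Expect an activation energy E around 20–40 kJ/mol for water-like glasses and 60–90 kJ/mol for solute-dominated ones.

6. Take diffraction patterns every 2 K. A jump with coexisting halos supports polyamorphism, while drift over about 10 K favors relaxation. Broad, overlapping halos can mimic drift, so require agreement with calorimetry.

If relaxation fits, write that the glass relaxes continuously toward its ambient-pressure structure, and drop the name low-density amorphous ice. Glycerol's boundary is estimated at 10–15 mol %, but results are mixed across labs, so check where your own series loses the lower transition.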